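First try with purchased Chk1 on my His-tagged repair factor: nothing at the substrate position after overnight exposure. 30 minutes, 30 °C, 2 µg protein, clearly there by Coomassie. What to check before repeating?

First check that the Chk1 is active. Assuming you used 32P, look for its autophosphorylation band at about 55 kDa, or 80 kDa if GST-tagged.

- If that is missing too, suspect the enzyme or mix. Use a fresh aliquot (100 ng), 10 mM MgCl2, 1 mM DTT, 5 µCi fresh gamma-labeled ATP and only 50 µM cold ATP.
- Your protein's buffer may inhibit, so desalt to remove imidazole, EDTA and high salt.
- If Chk1 labeled itself, your protein may be a poor substrate. Try fragments or protein immunoprecipitated from cells, in case the site is buried or needs a partner.

In the repeat, run a known substrate, such as a Cdc25C fragment, with and without your protein. That separates all three possibilities on one gel.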